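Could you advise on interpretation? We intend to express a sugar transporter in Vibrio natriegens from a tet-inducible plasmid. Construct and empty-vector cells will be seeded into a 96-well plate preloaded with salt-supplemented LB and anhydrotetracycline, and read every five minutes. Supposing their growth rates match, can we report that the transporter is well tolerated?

Nothing on that plate shows whether your comparator is healthy, and an ailing comparator makes harm look small. In mammalian cells with poor protein quality control, even a control protein can be lethal, so a damaging variant looks benign beside it.

Your induced empty vector might flatter the transporter in that way. In E. coli, anhydrotetracycline from the start can slow empty-vector cultures, though not plasmid-free ones, by an unknown route. Whether Vibrio does likewise needs checking before you claim tolerance.

Try induction at a cuvette-equivalent OD600 of 0.5, which can spare the E. coli control yet still show arrest. Run your empty vector with early inducer, late inducer and solvent alone. Judge the transporter only at a timing where that control matches its solvent wells.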